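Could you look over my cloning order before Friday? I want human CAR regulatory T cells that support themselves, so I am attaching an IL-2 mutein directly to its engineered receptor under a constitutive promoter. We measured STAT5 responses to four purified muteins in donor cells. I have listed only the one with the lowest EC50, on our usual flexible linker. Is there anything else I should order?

Add the weaker muteins, and cross all four with several linkers spanning the modeled distance between termini. Permanent attachment can invert soluble rankings, so your favorite might barely exceed starved cells while a feeble mutein keeps signaling. That precedent is narrow and comes from mice, so let your donor cells decide.

Remove IL-2, keeping fed and starved controls, and measure phospho-STAT5 at first expression and around day three. Choose by enrichment, dividing the reporter-positive fraction on withdrawal day five by the day-one fraction. Confirm survival and division with Bcl-2 and dye dilution.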